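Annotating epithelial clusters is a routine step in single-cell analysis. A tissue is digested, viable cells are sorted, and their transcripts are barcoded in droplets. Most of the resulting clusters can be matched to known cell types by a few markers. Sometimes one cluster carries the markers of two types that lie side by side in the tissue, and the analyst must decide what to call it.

Treat such a cluster as suspected doublets. The manufacturer's rate counts only cells that meet by chance, whereas neighbors that never separated can raise estimates to roughly 30%, even after sorting. Within each sample, average normalized expression for each parent type, then average the two profiles. A correlation of at least 0.99 between this synthetic doublet and the cluster, exceeding that for either parent, is a working sign of pairing. Remove the cluster only if it also has elevated counts, no distinctive markers, and concentrated doublet calls. Naming a new intermediate requires seeing both programs in individual cells.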